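A fly neurobiologist would naturally assume that an hour is enough to switch on the brain's activity genes. It is when light or heat drives the firing. With potassium chloride, for reasons nobody knows, dissected brains need about ninety minutes, and the usual harvest suggests that little has happened.

Immunologists meet this on a scale of weeks. Some mouse marrow progenitors make dendritic cells, the immune system's sentinels, in seven days. Others need over a fortnight, probably because they have several stages to pass through. In both fields, latecomers get recorded as failures because the early arrivals set the closing time.

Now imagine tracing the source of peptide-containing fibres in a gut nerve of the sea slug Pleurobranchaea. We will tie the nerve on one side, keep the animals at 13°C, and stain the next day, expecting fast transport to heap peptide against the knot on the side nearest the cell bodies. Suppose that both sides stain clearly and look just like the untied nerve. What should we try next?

Here too there is a single inspection, timed for the speediest thing that could happen, and anything slower would leave no trace yet. The next-day stain is the one-week marrow harvest over again. It could persuade us to discard a method that was about to work.

A related slug adds something that flies and mice could not tell us: the late signal may be a different one. In the esophageal nerve of living Aplysia at about 15°C, modest evidence indicates no change at one day and erratic change at two. At three days, staining fades on the side separated from the cell bodies, probably as those fibres degenerate. The heap may never form.

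For Pleurobranchaea this is only a suspicion, and a time course is the test. Repeat the operation, fixing some animals at three days and others later, say at five and seven. Compare each side with the untied nerve, since looking only across the knot cannot distinguish loss from gain. If one side fades, seek the cell bodies on the other, and confirm them by filling the nerve with a tracer and staining for the peptide.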